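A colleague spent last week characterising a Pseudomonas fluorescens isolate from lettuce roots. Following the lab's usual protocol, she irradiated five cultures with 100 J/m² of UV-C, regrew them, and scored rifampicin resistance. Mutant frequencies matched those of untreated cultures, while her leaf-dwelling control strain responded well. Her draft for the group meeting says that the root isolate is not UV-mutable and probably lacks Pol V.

Neither claim follows yet. That exposure may have killed the would-be mutants while sparing the hardier control, and even isolates with multiple Pol V operons can be UV-sensitive. The draft should read "inconclusive; lower doses not tested".

She should rerun at 0, 2, 5, 10, 20 and 100 J/m², counting survivors from each suspension at once. After dark regrowth, she should divide each median mutant frequency by the untreated median. No safe survival cutoff is established, so she should show survival beside each ratio. "Not detected" requires negatives at low doses that the cells survive well.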